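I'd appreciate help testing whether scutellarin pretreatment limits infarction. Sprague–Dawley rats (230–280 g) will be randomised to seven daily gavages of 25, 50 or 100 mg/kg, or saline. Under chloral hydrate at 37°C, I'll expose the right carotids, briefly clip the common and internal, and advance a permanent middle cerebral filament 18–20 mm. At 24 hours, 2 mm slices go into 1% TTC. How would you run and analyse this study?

One consideration is whether anaesthesia, neck dissection and carotid clipping kill brain tissue by themselves. In normothermic Sprague–Dawley rats, the circle of Willis maintains perfusion during brief unilateral clipping, so TTC-visible injury should be negligible beside a permanent middle cerebral infarct. Every group also receives the same surgery. A few shams can document this, and should stain uniformly red.

Oedema matters more, because swelling at 24 hours appreciably enlarges the pale area. Calculating infarct area indirectly, as contralateral hemisphere area minus surviving ipsilateral area, largely removes that bias.

The study can run essentially as planned. Give the last gavage at a fixed interval before occlusion, such as one hour, maintain temperature through recovery, and provide analgesia, since chloral hydrate offers little. Confirm occlusion, ideally by a Doppler flow fall of roughly 70%, and record deaths and haemorrhages by group. Stain fresh slices in the dark at 37°C for 15–20 minutes, fix and photograph. Sum the corrected areas, multiply by 2 mm, and express the result as a percentage of contralateral hemisphere volume. Compare doses with saline by ANOVA and Dunnett's test, adding a dose trend test. Smaller corrected volumes would show that pretreatment limits infarction at 24 hours.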